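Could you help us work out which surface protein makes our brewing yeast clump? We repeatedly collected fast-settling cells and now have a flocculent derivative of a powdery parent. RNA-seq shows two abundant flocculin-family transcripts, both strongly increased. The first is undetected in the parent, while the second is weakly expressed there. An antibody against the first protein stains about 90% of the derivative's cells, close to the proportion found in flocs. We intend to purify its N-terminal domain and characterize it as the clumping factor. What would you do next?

Take both proteins forward together. Yeast can display several flocculins at once, and collecting sticky cells enriches everything those cells carry. A passenger can therefore be missing from the parent and stain almost the entire derivative. The true adhesin can be weakly transcribed in the parent, at too low a level or in too few cells to produce visible flocs.

1. Express the N-terminal domain of each candidate in the same round.
2. Measure binding of each to powdery cells by flow cytometry in calcium-containing buffer. Include known binding and non-binding proteins, and test competition with mannose.
3. Obtain antibodies against both domains and stain both strains. Check specificity by cross-adsorption, then use two colors to see whether individual cells carry both.
4. Disperse the flocs with EDTA, wash, and restore calcium with a titration of each antibody or an irrelevant control. Use Fab fragments, since whole IgG can agglutinate yeast.

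Assign the role where staining, binding and inhibition agree, allowing that both proteins may contribute. Failed inhibition alone is inconclusive, but a properly folded candidate that neither binds nor yields blocking antibodies is probably a passenger.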